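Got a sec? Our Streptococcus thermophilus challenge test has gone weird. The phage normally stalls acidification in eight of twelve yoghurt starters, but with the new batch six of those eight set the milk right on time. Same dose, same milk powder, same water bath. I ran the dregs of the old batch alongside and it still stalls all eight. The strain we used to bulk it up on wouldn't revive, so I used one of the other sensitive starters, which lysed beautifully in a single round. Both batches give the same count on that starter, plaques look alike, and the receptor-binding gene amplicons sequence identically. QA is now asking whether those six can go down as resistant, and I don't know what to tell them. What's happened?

Tell QA no, because the old batch still stalls those six, so they're sensitive. Almost certainly, changing the propagation strain changed the phage's host range, most likely through DNA methylation. S. thermophilus commonly carries restriction-modification systems, and your old host probably marked the DNA in a way that protected it in those six starters. If the replacement doesn't, they cut it up on entry. That takes just one round of growth and leaves the sequence, and the count on the new host, unchanged.

To confirm it, titre both batches on all eight starters. Expect the new batch to plate several logs lower on the six. Then grow it on one of those six, picking a rare plaque if necessary, and passage it back through the replacement host. Infectivity that is gained and then lost again points to a host modification such as methylation, whereas a change that persists suggests a selected mutant, such as a CRISPR escape, and is worth sequencing.

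Save most of the old dregs now, as they're your reference. The best fix is to get the original host from a backup or the supplier. Failing that, grow a little old batch separately on two or three of the six, and adopt whichever lysate reproduces the full pattern across all twelve at the same dose. Freeze plenty of that host and name it in the method.

Record this run as invalid because the challenge stock changed, and check future batches against the whole panel before use.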